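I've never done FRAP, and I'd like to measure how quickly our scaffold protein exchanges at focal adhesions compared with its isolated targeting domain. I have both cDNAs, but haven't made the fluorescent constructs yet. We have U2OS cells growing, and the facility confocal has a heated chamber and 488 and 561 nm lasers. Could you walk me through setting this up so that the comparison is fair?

Tag both proteins with monomeric EGFP in the same vector, using the same linker and a terminus known to tolerate tagging. Check that the plasmid carries A206K, because a tag that pairs even weakly could replace any dimerization your isolated domain has lost and slow its exchange. Plate cells on glass coated with 10 µg/ml fibronectin, and image 24 hours after transfection at 37 °C, with CO2 or HEPES. Choose dim cells of matched brightness, since overexpression distorts exchange, and stable adhesions of similar size and position.

Using a 63x oil objective and a pinhole around 2 Airy units, take ten frames at low 488 nm power. Bleach one adhesion briefly at full power, aiming for 70 percent loss, and keep the bleach region and settings constant. Try imaging every 0.25 seconds for 20 seconds, then every 2 seconds for three to five minutes, adjusting to capture both the rise and the plateau. Collect about 15 cells per construct on each of three days.

Subtract background, divide by an unbleached adhesion to correct fading, and scale prebleach to one and postbleach to zero. Fit an exponential and compare half-times and mobile fractions, treating days as replicates.

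Also bleach a patch of cytoplasm for each construct, because the smaller domain diffuses faster. If adhesions recover much more slowly than that patch, you are mainly measuring binding. A fixed dish is handy for tuning the bleach beforehand.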